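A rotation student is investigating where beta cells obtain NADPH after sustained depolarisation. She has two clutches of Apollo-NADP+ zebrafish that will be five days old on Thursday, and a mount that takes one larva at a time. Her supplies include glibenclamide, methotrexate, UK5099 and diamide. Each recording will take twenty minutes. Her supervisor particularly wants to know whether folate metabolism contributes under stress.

**Question 1. A larva is due on the microscope at 16:00. When should it receive each drug, and why?**

It enters 20 µM glibenclamide at 08:00 and receives 50 µM methotrexate at 15:00, with glibenclamide still present. Later larvae are shifted to keep those intervals.

Giving both at 08:00 risks a false negative. Stress appears to create additional NADP+ that folate cycling reduces. Late inhibition strands this in its oxidised form, whereas all-day methotrexate may block NAD kinase and stop it being made. Giving both at 15:00 may leave too little time for adaptation.

**Question 2. What else must she run and record?**

She needs stressed vehicle controls, an eight-hour methotrexate arm, unstressed fish with and without methotrexate, and a slowing control given 200 µM UK5099 for its last hour. Reaching 10 to 15 larvae per group will require further clutches and days.

Each recording comprises five baseline minutes, five minutes of 10 mM diamide and ten washout minutes. A pilot should size the deficit and confirm that oxidation levels off and unstressed larvae recover within roughly five minutes. She should also compare absolute baselines, check that diamide drops match in depth and speed, and verify that an unresponsive sensor variant gives a flat trace.

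**Question 3. How will she recognise a folate contribution?**

She fits each phase independently and calculates r(20 min) − r(5 min), where r is anisotropy. She also measures the time to half of each larva's actual recovery. Fixing the endpoint at baseline would mix up these quantities.

Stress should lengthen half-time, and UK5099 should lengthen it further. Folate dependence shows up differently: final-hour methotrexate lowers the plateau in stressed larvae without detectably altering half-time. The deficit should be absent after continuous treatment and in unstressed larvae. This is pharmacological evidence, and she needs NADP pool measurements before asserting the kinase mechanism.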